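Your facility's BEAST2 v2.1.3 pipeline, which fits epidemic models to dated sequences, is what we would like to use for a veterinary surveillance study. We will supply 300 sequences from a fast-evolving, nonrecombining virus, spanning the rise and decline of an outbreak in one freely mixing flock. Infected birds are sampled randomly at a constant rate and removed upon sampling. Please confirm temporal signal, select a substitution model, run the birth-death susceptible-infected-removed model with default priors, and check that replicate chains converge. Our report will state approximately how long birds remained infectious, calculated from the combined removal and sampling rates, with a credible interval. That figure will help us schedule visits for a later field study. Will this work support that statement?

The quantity to be reported is the reciprocal of the total rate at which birds stop being infectious, so I first want to know whether the model describes this flock. It treats hosts as freely mixing, sampling as random, and sampled birds as removed, with one tree underlying the sequences. Those conditions match the description, and the temporal signal check will establish whether the tree can be scaled in real time.

My more serious concern is whether the rate can be identified. With constant birth, death and sampling rates, a tree determines only two combinations of the three, leaving priors to supply the rest. Here, however, transmission falls as susceptible birds are used up. Early growth reflects transmission minus total removal, the peak occurs when they balance, and the decline moves toward the total removal rate. Constant sampling means the dates trace that whole curve, while the branching times add information about transmission. Dividing the total between natural removal and sampling may remain difficult, as may estimating the susceptible population, but the report needs only the sum.

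Default priors could pull on those weakly determined quantities. With 300 sequences covering both sides of the peak, I expect much less pull on the sum, and modest bias from priors or the model's approximation of the epidemic would hardly alter a visit schedule. Reported results are mixed, though, on which quantities this model estimates well with default priors. Replicate chains address the possibility of poor mixing among correlated parameters.

Finally, sampling cuts some infections short, so the figure is not the duration in an undisturbed bird. But the statement concerns how long birds remained infectious in this outbreak and explicitly includes both routes of removal, so the calculation matches the claim.

Yes, I am reasonably confident that this work will support an approximate infectious period with a credible interval. Go ahead as planned.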